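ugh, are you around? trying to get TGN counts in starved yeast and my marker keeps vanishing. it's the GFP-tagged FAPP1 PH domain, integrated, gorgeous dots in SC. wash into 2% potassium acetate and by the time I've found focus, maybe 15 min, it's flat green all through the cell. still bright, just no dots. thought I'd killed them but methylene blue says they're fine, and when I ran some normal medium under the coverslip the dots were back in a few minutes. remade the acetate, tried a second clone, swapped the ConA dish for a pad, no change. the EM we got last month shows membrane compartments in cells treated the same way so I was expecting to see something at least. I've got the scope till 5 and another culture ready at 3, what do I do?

Your probe is almost certainly falling off the TGN because acetate has no glucose. FAPP1 PH binds PI4P and Arf1, and glucose withdrawal quickly lowers Golgi PI4P as Pik1 leaves and Sac1 arrives. That fits the bright cytoplasm, the quick recovery and your EM. The compartments are probably still there, but this marker can't count them, so don't score those cells as zero.

Before 3, ask around for a growing strain with a tagged transmembrane TGN protein, ideally Drs2 or Tlg2, which still mark the TGN in acetate. Failing those, try Kex2, Vps10 or Tlg1. If its dots survive the same wash, you have your explanation and something to count. Expect fewer, larger dots as the TGN remodels. Sec7 is worth a look if it's all you can find, but it's a peripheral protein and could also redistribute. If you're offered a v-SNARE strain, choose GFP-Snc2, which at low expression stays bright on the TGN in acetate while GFP-Snc1 goes diffuse.

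Otherwise, split the 3 o'clock culture into SC, SC without glucose, acetate, and acetate plus 2% glucose. Use ConA dishes, find focus and take a stack in SC, then exchange the medium three times on the stage. Image every minute for 15 minutes, starting with the two acetate conditions in case time runs short. Finish the plain acetate run by adding glucose alone to 2%. I'd expect dots to follow the glucose. If they vanish in acetate plus glucose too, check the solution's pH, since acetate can acidify the cytosol and weaken PI4P binding. Don't spend the slot on fixation or more laser, as neither will put the probe back.

What comes next depends on which starvation you need. If nitrogen starvation would do, try SD-N (0.17% yeast nitrogen base without amino acids or ammonium sulfate, plus 2% glucose), where your probe may well keep working. If it has to be acetate, tag Drs2 at its own locus with three C-terminal mCherry copies, confirm that it overlaps your probe in SC, and count that. These membrane proteins also cycle through endosomes and can reach the vacuole, so check long starvations with a second marker, such as N-terminally tagged Tlg2.

You can still leave at 5 with a useful time course of probe loss and recovery.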